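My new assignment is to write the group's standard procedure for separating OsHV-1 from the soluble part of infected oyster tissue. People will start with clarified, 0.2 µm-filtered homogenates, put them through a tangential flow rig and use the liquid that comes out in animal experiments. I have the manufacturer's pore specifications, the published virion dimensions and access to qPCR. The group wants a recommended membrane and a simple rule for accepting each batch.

It is tempting to write "accept at 95% removal", but what would that guarantee? It amounts to just 1.3 logs. From heavily infected tissue, it could leave hundreds of thousands of genomes per injection, which may already be enough for maximum mortality. Nor can I rely on dimensions, because 750 kDa fibres ought to stop the virion and yet can pass about that much, infectious particles among it.

My acceptance rule has to be biological. I will specify 500 kDa as the default and require three things. Users must first equalise fraction volumes with virus-free seawater. They must then report genomes per animal, calculated from qPCR concentration times injected volume. Finally, they must show that susceptible oysters survive the permeate as well as they survive seawater, with the feed as a positive control.

Any batch with a qPCR signal counts as infectious until then, and failures get refiltered or moved to a lower cutoff. I should also state that the default has a slim evidence base, and that survival does not establish complete absence of virus.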